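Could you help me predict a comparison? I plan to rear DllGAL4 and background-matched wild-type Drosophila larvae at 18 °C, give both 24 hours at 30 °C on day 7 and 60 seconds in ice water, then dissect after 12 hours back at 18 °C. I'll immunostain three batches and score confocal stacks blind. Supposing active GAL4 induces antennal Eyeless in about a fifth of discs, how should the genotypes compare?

At 18 °C, development runs at roughly half its 25 °C pace, so day 7 falls around the early third instar, when Dll is expressed in the distal antennal primordium. GAL4 should be strongly active there during the day at 30 °C. Wild-type larvae have no GAL4, and Eyeless at this stage normally belongs to the eye portion of the disc.

Could the temperature shocks induce antennal Eyeless by themselves? Both genotypes receive them on a matched background, and a day at 30 °C followed by a minute of chilling is very unlikely to respecify normal tissue. The recovery period should not erase the signal either, since it equals only about six hours of development at 25 °C and GAL4 protein will linger.

On your supposition, expect antennal Eyeless in about 20% of DllGAL4 discs and in essentially none of the wild-type discs, with some scatter among batches and normal eye-field staining in both.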